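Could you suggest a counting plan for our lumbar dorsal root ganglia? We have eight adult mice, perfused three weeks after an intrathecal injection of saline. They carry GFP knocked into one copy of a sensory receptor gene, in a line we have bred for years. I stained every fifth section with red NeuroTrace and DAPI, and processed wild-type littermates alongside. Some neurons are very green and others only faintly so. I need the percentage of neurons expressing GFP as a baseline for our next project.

Outline the neurons on NeuroTrace and measure GFP inside those outlines, as usual.

That approach can fall short after heavy viral expression, such as follows high-dose intrathecal AAV9-GFP. Some very bright neurons then lack Nissl staining, and some neurons are replaced by satellite cell nodules, so you would need to search the GFP channel for missed cells and score the damage. Your mice received saline, and their GFP comes from an endogenous locus in an established line. There is no vector-driven overexpression, and brightness alone does not call for the extra work.

1. Code the slides so that the person counting does not know the animal or genotype. Use the same lumbar levels in every mouse.
2. Image all sections with identical settings, chosen so that the brightest cells are not saturated.
3. Hide GFP and outline every NeuroTrace-stained neuron with a visible nucleus. Hiding the reporter keeps green cells from attracting your attention and inflating the result.
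4. Use DAPI to confirm each nucleus, and leave out the small glial cells surrounding the neurons.
5. Measure mean GFP intensity in neurons from the wild-type littermates, and set one threshold at the upper end of that background. Take the most care here, because your faint cells will be classified by this choice.
6. Apply that threshold to every outline, without adjusting it between images.
7. Pool the sections from each mouse and calculate 100 × P/N, where N is the number of outlined neurons and P is the number above threshold.
8. Report the eight values with their mean and spread, treating the mouse as the replicate.

Describe the result as a percentage of neuronal profiles with visible nuclei, and keep the same sampling rules for the next project.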